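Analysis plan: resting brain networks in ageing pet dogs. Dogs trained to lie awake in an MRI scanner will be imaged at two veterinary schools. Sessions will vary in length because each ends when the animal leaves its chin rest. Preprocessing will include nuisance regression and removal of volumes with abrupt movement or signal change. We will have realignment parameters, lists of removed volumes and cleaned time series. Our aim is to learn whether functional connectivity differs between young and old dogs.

Before examining age, we will test whether connectivity depends on the amount of data removed, as well as on residual movement. A dog that lies still between occasional jerks may lose much of its scan yet have low displacement in the surviving volumes. A check against that average alone could pass while data loss masquerades as ageing.

**Measures.** For every dog we will record the scrubbed volume count, the proportion retained, and mean framewise displacement in retained volumes. The human starting thresholds for scrubbing, 0.5 mm or a three standard deviation global signal change, will be reviewed for canine head size.

**Test.** Separately at each school, to avoid site confounding, we will correlate each measure across dogs with all connections among 1,000 fixed, randomly chosen grey matter voxels. Repeated permutation of the measure across dogs will supply its null. Overlap is the integral of the smaller of the observed and null densities, and all three overlaps must exceed 95%.

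**Response to failure.** We will revisit denoising and check that each dog's connectivity values peak near zero with a slightly positive mean. We will exclude corrupted scans, irreparable normalisation failures, retention below Q1 − 3 × IQR, and motion above Q3 + 3 × IQR, where Q1 and Q3 are our sample's quartiles and IQR is their difference. Exclusion for data loss will use proportions, since counts penalise longer sessions.

**Retesting.** All three overlaps will then be recalculated. Any remaining shortfall may prompt removal of dogs singly, lowest retention first, stopping once everything passes. Should many need removing, we will revise the denoising instead.

**Reporting.** These choices will be frozen before the age comparison, with overlaps published before and after exclusions. The cutoff is conventional and its support comes from limited human data, so we will inspect the density plots too. Passing will not certify every connection.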